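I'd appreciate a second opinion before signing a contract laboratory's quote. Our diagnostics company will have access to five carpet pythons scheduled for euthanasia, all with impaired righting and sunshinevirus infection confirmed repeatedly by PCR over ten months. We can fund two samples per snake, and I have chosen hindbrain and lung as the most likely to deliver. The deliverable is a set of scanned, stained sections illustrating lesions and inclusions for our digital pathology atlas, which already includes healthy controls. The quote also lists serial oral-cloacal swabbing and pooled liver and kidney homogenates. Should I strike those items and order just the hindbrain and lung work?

The deliverable is stained sections, so each item has to be judged by whether it helps produce them. Serial swabs would document shedding, but infection has already been confirmed repeatedly. Homogenizing liver and kidney destroys the architecture an atlas needs, and a positive PCR from a pool would not locate a lesion.

The next issue is whether the chosen tissues are the best two. Impaired righting points to the central nervous system, and sunshinevirus characteristically causes spongiosis and gliosis in the hindbrain. Lung is a reasonable second choice, although its changes may be mild. Ten months of PCR positivity does not guarantee visible inclusions, which could be sparse or absent, but neither extra item would improve those odds.

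That leaves the handling between the live snake and the slide. Euthanasia in reptiles is often completed by pithing, which would destroy the very tissue being purchased. Freezing or delayed fixation can create spaces in nervous tissue that resemble spongiosis, and healthy controls prepared separately would not reveal that artefact. Routine prompt formalin fixation makes this risk small, provided the brain arrives intact.

Striking the swabs and homogenates and ordering just the hindbrain and lung histology is very likely the right decision. Agree with the veterinarian beforehand on a humane method that leaves the brain intact for immediate fixation. Useful hindbrain lesions are a reasonable expectation across five affected snakes, while good examples of inclusions are less certain.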